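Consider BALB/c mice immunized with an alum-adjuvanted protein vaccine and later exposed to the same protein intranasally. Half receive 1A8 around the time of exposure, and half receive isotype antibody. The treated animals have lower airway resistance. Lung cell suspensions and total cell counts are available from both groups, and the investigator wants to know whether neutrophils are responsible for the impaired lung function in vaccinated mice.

The customary argument says that neutrophils vanished and resistance fell, so neutrophils raised resistance. It assumes that nothing else vanished. Yet alum priming favors an eosinophil-rich infiltrate, and those eosinophils can bear Ly6G.

Suppose, as a simplification, that the two cell types act additively. The drop in resistance is then D = aN + bE, where N and E are the numbers of neutrophils and eosinophils lost, and a and b are their effects per cell. Observing D establishes a neutrophil effect only if bE can be accounted for. Each step follows from that requirement.

First, establish whether eosinophils are potential targets. Measure their Ly6G against a fluorescence-minus-one control in inflamed lungs unexposed to 1A8. Too few models have been characterized to borrow a frequency.

Second, make the losses measurable. Bound antibody hides Ly6G, and selecting Ly6G-negative eosinophils excludes the susceptible ones, so define both populations without it. Eosinophils are Siglec-F-positive, CD11b-positive and CD11c-low, with high side scatter. Validate the gates by cytospin morphology.

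Third, compute 100 × (1 − treated count / isotype count) from absolute numbers of each granulocyte, and of CD4 T cells, which could add a further term. If E is about zero, D supports a neutrophil contribution. If E is appreciable, the equation has two unknowns. This holds whether eosinophils were depleted directly or recruited less, which counts cannot distinguish.

Fourth, obtain a second equation by comparing anti-CCR3 with its own isotype. Provided it spares neutrophils, its effect is bE′, where E′ is its eosinophil loss. E′ must be at least as large as E, or a null result could merely reflect weaker depletion.

If anti-CCR3 leaves resistance unchanged, b is near zero and neutrophils are implicated. If it lowers resistance, bE might explain all of D. Giving 1A8 to mice that already lack eosinophils then sets E to zero and isolates aN. Until then, the finding implicates Ly6G-expressing cells, possibly of both types.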